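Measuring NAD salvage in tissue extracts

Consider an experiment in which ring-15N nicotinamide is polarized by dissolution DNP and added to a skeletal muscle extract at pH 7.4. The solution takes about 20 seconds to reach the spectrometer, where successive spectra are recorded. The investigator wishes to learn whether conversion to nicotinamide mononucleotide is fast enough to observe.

The substrate may need to travel at a pH the enzymes cannot tolerate. In at least one apparatus, its ring polarization survives transfer in ordinary water at pH 12–13 but vanishes near neutrality, even with D2O or a transfer magnet.

Begin by dissolving about 50 mg in 4 mL of medium containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. Use it promptly, because base slowly converts nicotinamide to nicotinate. At the magnet, add about 10 μL of concentrated HCl per 500 μL, shake vigorously for 4 seconds, combine with the extract and acquire. Establish the exact acid volume beforehand with unpolarized solution. Budget for neutralization to remove about 80% of the polarization, although it can take anywhere from half to nearly all.

Since laboratories disagree about neutral transfer, first compare it with the complete basic procedure, including neutralization. Hold batch, EDTA, volume, path and delay constant, and confirm the final pH. Retain neutral transfer if its signal is usable and no weaker. Choose base for the salvage assay if it is clearly superior and leaves sufficient signal.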